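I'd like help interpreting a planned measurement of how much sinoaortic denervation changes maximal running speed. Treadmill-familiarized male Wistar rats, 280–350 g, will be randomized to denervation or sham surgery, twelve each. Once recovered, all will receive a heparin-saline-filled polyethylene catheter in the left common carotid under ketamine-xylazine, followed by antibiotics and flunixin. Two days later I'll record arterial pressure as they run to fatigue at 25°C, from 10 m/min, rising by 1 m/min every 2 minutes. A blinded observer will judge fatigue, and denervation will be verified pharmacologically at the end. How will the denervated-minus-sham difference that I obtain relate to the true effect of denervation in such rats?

Your difference should be a fair estimate of the true effect on maximal speed in this protocol, within the sampling error of twelve rats per group.

The main thing to weigh is the carotid catheter, because tying off the left common carotid reduces the pressure signal at that sinus and could make the shams slightly more like denervated animals. However, shams keep the right carotid sinus and their aortic baroreceptors, which are enough to sustain an effective reflex, and collateral flow supplies the brain well in Wistar rats. The contrast remains one between a working baroreflex and a largely abolished one, as your pharmacological test should confirm. Any narrowing of the difference should be small.

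Anaesthesia, medication and the two-day recovery may lower absolute speeds somewhat, but both groups share them. Randomization, familiarization and blinded judgement of fatigue cover the other main sources of bias. Report the denervated-minus-sham difference in m/min with its 95% confidence interval, which will extend roughly 0.85 within-group standard deviations on either side.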